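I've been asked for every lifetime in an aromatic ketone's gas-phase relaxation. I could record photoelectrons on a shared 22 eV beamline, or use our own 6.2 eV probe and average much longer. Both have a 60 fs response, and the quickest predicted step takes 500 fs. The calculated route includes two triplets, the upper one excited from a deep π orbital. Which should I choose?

Time resolution is the obvious worry, but 60 fs is ample for either instrument. What matters more is that one readout must cover states of different character, because a detector that needs a particular property reports nothing where it is lacking. Endotoxin tests miss mycoplasma that way, since these bacteria don't make the surface molecule being assayed.

Ionization generally takes the promoted electron and preserves the hole. My upper triplet should therefore lead to a high cation state, possibly beyond a 6.2 eV probe. I would then omit a step and make the cascade too fast. For this ketone that's only a suspicion, but averaging can't open a closed channel.

I favour the beamline, because at home a slow, invisible intermediate could look just like one that empties immediately. First I'll calculate each state's gap to its own cation state, both at the excited state's geometry, watching especially for triplets without low singlet counterparts. Unless 6.2 eV clears every gap comfortably, I'll book 22 eV and examine the high binding energies.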